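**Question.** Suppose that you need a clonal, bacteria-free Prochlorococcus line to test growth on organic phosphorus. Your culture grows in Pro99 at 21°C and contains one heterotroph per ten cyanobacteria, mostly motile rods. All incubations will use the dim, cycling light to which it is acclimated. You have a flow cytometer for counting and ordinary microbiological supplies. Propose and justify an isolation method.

**Model answer.** Light shock is an obvious concern with Prochlorococcus, but the illumination here will not change.

The harder matter is that the unwanted organisms are both mobile and potentially useful. Wherever a cell depends on what its neighbours do to the medium, removing them can prevent its growth. Leaving them nearby in a soft matrix keeps the benefit, but probably allows them to swim into its colony.

Thus liquid dilution will recover few Prochlorococcus clones, even with antioxidants, and pour-plate colonies will often contain rods. Those rods could liberate phosphate from the test compound, so that Prochlorococcus is credited with an ability it lacks.

The method should allow molecules to pass while keeping cells apart. Prepare 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, mix in mid-exponential Alteromonas to 100,000 cells/mL. Let it set, add a 0.2 µm polyethersulfone filter, and at once spot 10 µL portions at 500, 250 and 125 cyanobacteria/mL. Dry completely, for 30–60 minutes in sterile airflow, so that rods stay where they land. With independent dispersal, about 88% of the most dilute spots should start clean.

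Incubate sealed and upright for four to six weeks. An average near 1.25 colonies in those spots, with about 29% empty, supports single-cell origin. Not every strain succeeds, and growth only in undiluted controls calls for another helper. Finally, pick many colonies and verify purity with marine broth and SYBR staining.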